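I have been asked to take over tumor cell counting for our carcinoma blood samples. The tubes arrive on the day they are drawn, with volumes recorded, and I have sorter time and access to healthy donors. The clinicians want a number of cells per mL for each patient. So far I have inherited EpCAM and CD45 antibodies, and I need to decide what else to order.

Some real circulating tumor cells carry CD45, perhaps delivered by leukocyte vesicles, so requiring its absence would make me undercount. Their share varies too much for a fixed correction.

I'll order CD3, CD14, CD16, CD19, CD20 and CD56 in one color, plus viability and nuclear dyes. Live, nucleated, EpCAM-positive cells lacking that cocktail stay in, with CD45 merely labeling two subsets. Because CD3, CD14 or CD16 can also appear on tumor cells, I'll save cocktail-positive, EpCAM-positive events separately and judge them after imaging and, ideally, copy-number profiling. Donor blood will give each subset's background.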